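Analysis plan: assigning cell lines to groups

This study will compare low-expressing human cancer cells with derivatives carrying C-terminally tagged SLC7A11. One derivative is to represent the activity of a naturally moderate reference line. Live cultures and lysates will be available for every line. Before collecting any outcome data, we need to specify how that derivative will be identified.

Assignment will rest on measured cystine uptake. Although SLC7A11 abundance broadly predicts uptake across unmodified lines, a low-expressing host can need more tagged protein than a naturally moderate line to attain similar uptake. Assignment by band intensity could therefore place an underactive derivative in the moderate group.

Candidates will span several expression levels, with at least one exceeding the reference band. We will measure [14C]cystine uptake side by side in unstressed parental, reference and candidate cells, using erastin to confirm specificity.

The primary quantity will be uptake per microgram of lysate protein, divided by the parental value. The reference line's result will define the target.

As a secondary check, uptake per microgram will be divided by the loading-normalised SLC7A11 signal from a single unsaturated blot. A reproducibly smaller quotient in the derivatives than in the reference will indicate that band matching would have undershot.

No candidate will be excluded for having a strong band. The derivative that matches the reference in uptake will be designated moderate.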